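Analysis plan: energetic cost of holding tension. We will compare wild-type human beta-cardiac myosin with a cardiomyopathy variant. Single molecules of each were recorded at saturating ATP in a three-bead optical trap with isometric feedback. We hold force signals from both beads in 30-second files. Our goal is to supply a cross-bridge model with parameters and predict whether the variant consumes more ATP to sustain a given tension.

The prediction depends on attachment lifetimes under load, so each attachment must be counted whole. Binding lowers bead covariance, but under feedback the covariance can rebound for less than about 5 ms without release. Even a detector demanding full recovery to the unbound level can score this as detachment. False endings add to the true rate, proportionally most at high load, and would make the motor appear less load-sensitive and more wasteful.

1. We will compute sliding covariance with the shortest window that separates the states, typically 8–15 ms, and fit two Gaussians per file.
2. Candidates will run from the unbound mean to the bound mean and back, with edges refined at the threshold of least overlap.
3. **Before any filtering or measurement, we will merge neighbors whenever their gap is shorter than twice the window and motor-bead force does not return to baseline.** The motor bead occupies the steered trap. Nearby long unbound stretches will supply its baseline and noise tolerance. The force condition protects real rapid rebindings.
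4. We will then discard events below the dead time, t_d, equal to twice the window.
5. Load F will be mean motor-bead force, omitting 2 ms at each end, minus the baseline 4 ms after final detachment, provided force has relaxed by then.
6. We will fit k(F) = k₀ exp(−Fd/kBT), where d is the distance parameter and kBT is thermal energy. Each duration t will contribute the likelihood k(F) exp[−k(F)(t − t_d)].

For each protein, we will report the fraction merged and confirm on overlays that load persists through the joins. We will inspect events near zero force, where the test is uninformative, and check whether slow feedback could hide true release. Because the gap limit is only a working rule, we will repeat the ATP prediction with other limits and without merging.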